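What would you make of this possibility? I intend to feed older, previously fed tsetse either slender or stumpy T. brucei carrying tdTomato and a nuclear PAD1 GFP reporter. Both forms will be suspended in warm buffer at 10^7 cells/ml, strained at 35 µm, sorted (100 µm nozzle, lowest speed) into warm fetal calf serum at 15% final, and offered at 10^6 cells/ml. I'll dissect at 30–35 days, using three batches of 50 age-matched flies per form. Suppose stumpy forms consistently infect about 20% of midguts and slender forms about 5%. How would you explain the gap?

I'd read it as a real difference, with stumpy forms better at establishing midgut infections in older, fed flies. They are already prepared for the move, with a more developed mitochondrion, greater tolerance of proteases and pH stress, and PAD proteins that help them sense the cue to become procyclic. Slender cells have more to accomplish before the gut kills them, and these flies have a mature peritrophic matrix and stronger defences than newly emerged ones.

I do wonder whether sorting could handicap the slender cells, since they are the more delicate form. But a 100 µm nozzle at the lowest speed is gentle, both forms go through it, and they land in warm serum. A meal of roughly 20 µl would also contain about 20,000 parasites, so even losing a fifth would leave some 16,000. To turn equal infectivity into a fourfold gap, the sort would have to disable most of the slender cells selectively, which is implausible under these conditions.

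Could it switch on PAD1 instead? Reporter accumulation and stumpy development take hours, much longer than passage through the sorter, and any shift towards stumpy behaviour would tend to narrow your gap.

That leaves about 30 infected flies against seven or eight, out of 150 each, with agreement across batches. The exact ratio is loose, but slender forms would be infecting these flies at roughly a quarter of the stumpy rate.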